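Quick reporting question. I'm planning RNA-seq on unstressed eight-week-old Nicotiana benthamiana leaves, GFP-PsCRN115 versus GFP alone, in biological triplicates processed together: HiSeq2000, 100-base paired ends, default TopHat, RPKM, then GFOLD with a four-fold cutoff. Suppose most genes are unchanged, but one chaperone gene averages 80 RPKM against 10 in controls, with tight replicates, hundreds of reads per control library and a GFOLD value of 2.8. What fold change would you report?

Let's put the two numbers on the same scale. We have 80 divided by 10, which is eightfold, or 3 in log2 units. GFOLD is a conservative bound on the log2 change, pulled towards zero according to uncertainty, so 2.8 corresponds to about sevenfold. Our fourfold cutoff is 2 on that scale, and both numbers clear it.

Could counting noise have made the difference? If we take roughly 400 reads in a control library and 3,200 in a PsCRN115 library of similar depth, the sampling errors are about 5% and 2%. That gives roughly 0.08 log2 units of uncertainty in the ratio, so a lower bound near 2.8 is about what we would expect. We would need a twofold error just to fall to the cutoff, and the tight replicates argue against anything close to that.

Next we can size up systematic bias. RPKM can shift when a few abundant transcripts take over a library, but that would move most other genes together, and most are unchanged. Gene length and ordinary mapping losses largely cancel because we compare the same gene in samples processed together. Nothing is near saturation either, since a transcript of roughly 2 kb at 80 RPKM takes only about 0.016% of the reads. N. benthamiana does have closely related duplicate genes that can share reads, but paired 100-base reads resolve many of these, and any remaining ambiguity mainly concerns which copy is induced.

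We would report about eightfold higher transcript abundance in GFP-PsCRN115 leaves than in GFP controls (80 versus 10 RPKM, log2 fold change 3.0, three biological replicates). The GFOLD value of 2.8 goes alongside it, labelled as the conservative log2 estimate.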